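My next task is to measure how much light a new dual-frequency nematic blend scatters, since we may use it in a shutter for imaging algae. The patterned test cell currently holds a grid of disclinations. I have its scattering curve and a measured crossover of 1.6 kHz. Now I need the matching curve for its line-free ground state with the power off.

Simply driving at low frequency could let the grid partly return after switch-off and contaminate my curve. I will therefore begin at 5 kHz and descend to 1 kHz at about 8 Vrms, taking tens of seconds, so that director fluctuations around the crossover destabilize the lines. After holding at 500 Hz until the cell is largely upright and clear of lines, I will turn it off. This blend is untested, so I will confirm over several cycles, with the polarizers removed, that no grid reappears after relaxation.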